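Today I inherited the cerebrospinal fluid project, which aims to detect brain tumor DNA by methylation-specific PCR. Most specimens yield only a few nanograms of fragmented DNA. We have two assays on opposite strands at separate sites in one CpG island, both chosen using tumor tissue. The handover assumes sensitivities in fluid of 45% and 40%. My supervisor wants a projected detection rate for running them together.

My first instinct is to say just over 45%, because I would expect them to agree in tissue. But tissue supplies plenty of tumor templates. Here there may be only a handful, with the sites broken apart and the strands made distinct by conversion. A specimen could easily contain one target and lack the other.

So I will begin at independence: U = 0.45 + 0.40 − 0.45 × 0.40 = 0.67. Poor shedding hurts both assays, so I will keep 70% of the improvement: 0.45 + 0.7 × 0.22, or about 60%. I need control rates for the same arithmetic, since accepting either signal also collects both assays' false positives.

I am borrowing 0.7 from limited urine evidence, so it needs checking in real fluid. From a pilot's combined rate C, better single rate M and recalculated U, I will estimate (C − M)/(U − M) and bootstrap patients. Patchy methylation could also cause disagreement. If repeating one assay on a fresh aliquot adds as many cases, that would point toward sampling.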